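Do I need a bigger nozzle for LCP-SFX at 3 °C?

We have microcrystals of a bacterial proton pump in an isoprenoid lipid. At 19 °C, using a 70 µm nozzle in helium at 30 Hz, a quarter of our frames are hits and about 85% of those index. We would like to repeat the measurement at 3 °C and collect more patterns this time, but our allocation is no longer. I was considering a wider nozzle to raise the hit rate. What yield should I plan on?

Try your current nozzle first, because cooling may widen the stream for you. Warm LCP breaks off at regular intervals when pulses strike it. Once chilled and stiff, it can exit thicker and collect into lumps, lengthening the beam path enough to give something like double the hit rate. You lose some of those hits to overlapping crystals, but should finish with more indexed patterns.

Start by making sure the lipid stays cubic at 3 °C. Certain isoprenoid lipids do, down to about 0 °C, whereas monoolein risks crystallizing below about 17 °C. Nothing below holds for a crystallized matrix.

Then take video where the beam meets the stream, while it is firing, since an offline test will undersell the change. Measure the diameter dozens of times at each temperature, and set r to the cold average divided by the warm average.

Assuming random dispersal, the arithmetic runs as follows, with r = 2 as a placeholder.

- Your warm crystal count per shot is λ = −ln(1 − 0.25) = 0.29.
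- The cold hit fraction is H = 1 − exp(−rλ), or about 44%.
- The portion of hits with one crystal is −(1 − H)ln(1 − H)/H, or about 74%.
- Their product predicts about 32 indexed frames per hundred collected, compared with your present 21.

Plan sample and time around that last quantity, and update it from a quick cold run because the model is crude. Single-crystal yield tops out near 63% hits, so a larger nozzle might add little. Should overlaps take over, index multiple lattices before you dilute.

During collection, open some unindexed hits to see whether they really overlap. Indexing well under the predicted portion calls for checking false hits and crystal damage. Sharp wide-angle rings reveal ice or crystalline lipid, while a broad 4.6 Å band establishes only that the chains are fluid. Judge quality by merging the same number of patterns from each temperature, since thicker lipid need not make it worse.

Experience with this effect is very limited. Remeasure for another medium, different pulses or vacuum, and don't assume it carries over to a synchrotron, where the beam does not blast the stream apart.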